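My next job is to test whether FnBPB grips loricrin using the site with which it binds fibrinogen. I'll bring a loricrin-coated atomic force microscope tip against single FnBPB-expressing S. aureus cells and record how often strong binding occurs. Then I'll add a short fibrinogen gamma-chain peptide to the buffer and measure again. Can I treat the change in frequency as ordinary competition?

The blocking result I know to be wary of involves FnBPB's own N2N3 domain. Putting it on healthy corneocytes does not measurably cut adherence of at least one strain lacking ClfB, although FnBPB mediates that adherence. For that assay I would use ClfB's ligand-sharing domain and a nonbinding control.

My competitor, though, is a piece of a ligand. It binds the adhesin on the bacterium, and no soluble adhesin domain enters the experiment. This peptide does make strong FnBPB-loricrin binding less frequent, so I have no reason to replace it.

First, I'll immobilise the bacteria and calibrate the cantilever. I'll fix the contact time, applied force and retraction speed, since changing those can change the binding I record. I'll also define a strong event before looking at the curves.

Second, I'll collect a baseline force map on each cell. Cells without FnBPB will show me how much background adhesion the tip picks up.

Third, I'll add the peptide, let it equilibrate, and map the same cell with the same tip. On other cells I'll add buffer alone, so that tip wear or elapsed time cannot pass for inhibition. A scrambled peptide at the same concentration will cover nonspecific effects.

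Fourth, I'll divide the number of curves with a strong event by the total number of curves, separately for each cell and condition. Fractional inhibition is one minus the frequency after addition divided by the frequency before it. I'll repeat with independent cultures and fresh tips, and avoid treating curves from one cell as independent replicates.

I'll book the instrument and run the peptide competition as planned. If strong events decline with the peptide and hold steady in the controls, I'll read that as competition, supporting involvement of the fibrinogen-binding site in loricrin binding.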